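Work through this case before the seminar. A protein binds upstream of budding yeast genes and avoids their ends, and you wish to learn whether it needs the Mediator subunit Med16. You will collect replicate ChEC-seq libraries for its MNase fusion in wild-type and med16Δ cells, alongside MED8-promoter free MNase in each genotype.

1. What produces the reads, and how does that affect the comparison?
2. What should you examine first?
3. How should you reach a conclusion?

Answer 1. Reads arise where the nuclease MNase cuts DNA. The fusion cuts near its binding sites, while the free enzyme samples background, so one normally divides the first by the second. In budding yeast, though, this control gives more signal when Med16 is deleted. The quotient can therefore drop without any loss of binding.

Answer 2. See whether control counts per million in the scored windows differ more between genotypes than between replicates. Also compare fusion abundance on a western blot.

Answer 3. If nothing shifts, keep the quotient. If the fusion's abundance shifts, try depleting Med16 rapidly and repeat both checks. If just the control shifts, also take log2(U/T) within each library, with U the 500 bp before the transcription start and T the 500 bp centered on the transcription end. Require low, matching free-MNase values and a clearly higher wild-type fusion value, then compare genotypes over predefined gene sets by Wilcoxon rank-sum test. Since this score has no proven advantage over division, claim the changes both show and take disagreements to chromatin immunoprecipitation.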